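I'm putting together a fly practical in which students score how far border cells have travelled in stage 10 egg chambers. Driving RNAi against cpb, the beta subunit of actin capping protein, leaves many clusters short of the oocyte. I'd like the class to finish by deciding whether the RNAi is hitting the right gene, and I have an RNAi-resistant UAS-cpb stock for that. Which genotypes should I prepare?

Build a stock carrying UAS-cpa alongside your resistant UAS-cpb. Capping protein is an alpha-beta dimer whose subunits stabilize each other. Added beta may find too little alpha, even though alpha was never targeted, and students would wrongly take the stalled clusters as proof of off-target RNAi.

Prepare a control RNAi genotype, plus cpb RNAi with a neutral transgene, resistant cpb, cpa, or both. Use one driver throughout and balance the number of UAS transgenes. Also drive cpa and the pair without RNAi to catch overexpression defects.

Have the class compare each rescue with the control and the knockdown at the same stage. Migration that recovers only with both subunits supports specificity, particularly if cpa RNAi also stalls clusters.

Pilot the crosses first, choosing the weakest cpb expression that rescues fully with cpa present. The precedent I am relying on is a different complex in mouse neurons, so beta alone may work in your flies. Blotting soluble and total Cpb, with and without added Cpa, will help explain either outcome.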